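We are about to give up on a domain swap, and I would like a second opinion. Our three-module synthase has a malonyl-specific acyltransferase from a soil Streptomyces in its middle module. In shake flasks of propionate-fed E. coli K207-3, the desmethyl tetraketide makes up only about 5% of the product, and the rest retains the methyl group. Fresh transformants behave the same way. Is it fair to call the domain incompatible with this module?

Keep the construct until you have tested it with enough malonyl-CoA. Your strain turns propionate into a generous supply of the competing extender, while its own malonyl-CoA becomes scarce as growth ends. A working swap could easily give 5%, and fresh transformants simply repeat those conditions.

Start by installing matC and matB from Rhizobium trifolii under lacUV5, so the cells can take up malonate and convert it to malonyl-CoA. Grow this strain and its parent in rich defined medium. When OD600 reaches 0.6, shift to 18 °C and add 0.1 mM IPTG with 20 mM propionate. Split each culture, giving one half 20 mM neutralized sodium malonate. Six days later, quantify both tetraketides.

Base your decision on the matBC flasks that received malonate. They should contain more desmethyl product in absolute terms than the controls, since its percentage could also rise through loss of methyl product. The desmethyl/methyl ratio can improve by two orders of magnitude, though how widely that holds is uncertain. Should yours stay flat, measure intracellular malonyl-CoA. Incompatibility becomes a reasonable suspicion once you know that pool has grown.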